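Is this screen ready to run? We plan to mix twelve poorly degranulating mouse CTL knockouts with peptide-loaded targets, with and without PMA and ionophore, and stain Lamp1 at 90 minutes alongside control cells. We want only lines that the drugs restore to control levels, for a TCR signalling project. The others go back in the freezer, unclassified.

Best answer: Your readout needs more than the step you're bypassing, and such assays can make working machinery look broken. Here the drugs replace TCR signalling, but strong degranulation can still require integrin-mediated contact. A poorly adhering line may therefore stay unrescued and be mistaken for a fusion mutant. Labs differ on this, so check adhesion if you ever set out to classify those lines.

That mistake requires assigning a cause to a failed rescue, however, and you assign none. Whether adhesion or fusion fails, the drugs haven't restored the line, and it goes in the freezer. Run the screen as planned, compare each line with identically treated controls, and keep those that recover.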